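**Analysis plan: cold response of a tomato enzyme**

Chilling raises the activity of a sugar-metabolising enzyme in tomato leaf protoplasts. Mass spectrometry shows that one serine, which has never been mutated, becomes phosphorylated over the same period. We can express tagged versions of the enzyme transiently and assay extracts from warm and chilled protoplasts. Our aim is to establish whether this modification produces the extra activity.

Replacing a serine can damage catalysis as well as prevent phosphorylation, and either effect can erase a response. At Ser-505 of mammalian phospholipase D1, alanine reportedly destroys resting activity whereas the bulkier glutamine preserves it. That lone precedent cannot predict our site, so we will make both substitutions together.

Using warm protoplasts with equal construct expression, we will calculate retained activity as (mutant − empty vector)/(wild type − empty vector). Overwhelming native activity will be handled by silencing and resistant constructs. Before opening the chilled data, we will select whichever mutant lies near one, given replicate scatter, and discard any near zero.

If both lose activity, neither can isolate the cold response. Should resting activity itself require this phosphate, the selection rule will not apply.

Otherwise, we will compare absolute activities and fold changes after chilling. Normal resting activity without induction will count as support if the kinase still activates and mutant phosphorylation drops. A catalytically inactive control and a potentially phosphomimetic glutamate version will check that interpretation.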